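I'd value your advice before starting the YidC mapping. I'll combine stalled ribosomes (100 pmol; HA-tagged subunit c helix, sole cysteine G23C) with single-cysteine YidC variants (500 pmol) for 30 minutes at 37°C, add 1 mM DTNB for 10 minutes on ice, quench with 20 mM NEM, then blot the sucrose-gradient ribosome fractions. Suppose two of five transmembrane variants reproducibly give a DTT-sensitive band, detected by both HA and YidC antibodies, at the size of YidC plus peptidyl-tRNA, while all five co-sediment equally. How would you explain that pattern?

Disulfide mapping was established on proteins with controlled cysteine content. It relies on knowing which thiols can react, on those thiols meeting at short range, and on stopping exchange before denaturation. A stalled ribosome complicates the first condition, because ribosomal proteins carry cysteines and tRNA can contain thiolated bases.

An adduct that bypassed G23C would nevertheless have to explain the whole band. YidC joined to a ribosomal protein would lack HA and would generally run at another size. A linkage through the tRNA could carry both epitopes, but the tRNA lies inside the ribosome, roughly 100 Å from the tunnel exit where YidC binds. Reaction after denaturation is also unlikely, because 20 mM NEM blocks the remaining free thiols, and such scrambling would hardly select the same two variants repeatedly. G23C is the only plausible partner, as a cysteine-free nascent chain could confirm.

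The negative variants need more caution. Equal co-sedimentation argues against failed ribosome binding, but a thiol buried in protein or a hydrophobic environment may react poorly with DTNB. Their silence therefore does not establish a large distance.

The pattern is best explained by a position-specific disulfide between G23C of the tRNA-bound subunit c helix and each of the two YidC cysteines. Those residues come within a few ångströms of position 23, at least transiently, and mark a surface that the nascent helix contacts. The other three variants bind ribosomes equally well, but their cysteines are too distant, wrongly oriented or insufficiently reactive to crosslink.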